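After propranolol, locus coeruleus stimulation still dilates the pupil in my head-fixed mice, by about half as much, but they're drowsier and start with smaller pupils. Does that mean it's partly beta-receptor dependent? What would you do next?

Not yet. My best bet is that propranolol has lowered arousal, so the same stimulation recruits less of a response. Dilation itself mainly uses alpha-1 receptors in the iris and central inhibition of the parasympathetic pathway. Beta receptors could contribute through arousal, but your result doesn't separate that from a role in the evoked response.

First, reanalyse what you have using absolute diameter change, since percentages mislead when baselines differ. Compare drug and vehicle trials matched for starting pupil size and movement, and exclude those where the eyelid hides the pupil. If the gap closes, state is probably enough to explain it.

Next, I'd run vehicle, propranolol and nadolol in the same mice, counterbalanced and at least two days apart. Nadolol enters the brain poorly, so a similar reduction points to a peripheral effect, such as cardiovascular slowing. Trigger stimulation only during quiet wakefulness within a set pupil range, hold lighting constant, and test several frequencies, such as 3, 10 and 20 Hz.

If you're stimulating optogenetically, shield the connection and give opsin-free mice the same drugs and light. Flashes that an alert mouse ignores might rouse a drowsy one, so credit the remaining dilation to your stimulation only where it exceeds that in drugged controls.

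A reduction that survives state matching and appears only with propranolol would support a central beta contribution. If the baselines never overlap, lower the dose or rouse the mice gently well before each trial in all conditions. Keeping sessions short and the animals warm also helps.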